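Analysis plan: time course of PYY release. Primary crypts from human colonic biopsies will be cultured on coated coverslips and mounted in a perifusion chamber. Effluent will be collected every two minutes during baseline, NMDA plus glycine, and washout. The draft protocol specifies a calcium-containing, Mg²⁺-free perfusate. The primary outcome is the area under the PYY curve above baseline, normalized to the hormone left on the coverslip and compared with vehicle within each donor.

The perfusate and washes will be amended to contain 1.2 mM Mg²⁺. Omitting it unblocks NMDA receptors but can rapidly detach crypts despite calcium, distorting both the curve and its denominator. Because no safe threshold is known, spare coverslips will undergo complete runs at 1.2, 0.6, 0.3 and 0.1 mM, with fixed fields counted before and after. Stimulation will use less only if retention, LDH leakage, baseline output and forskolin/IBMX responses match 1.2 mM. Fractions will be centrifuged, and peaks accompanying crypt loss will be flagged as unreliable. A null result will not exclude receptors, given the remaining block.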